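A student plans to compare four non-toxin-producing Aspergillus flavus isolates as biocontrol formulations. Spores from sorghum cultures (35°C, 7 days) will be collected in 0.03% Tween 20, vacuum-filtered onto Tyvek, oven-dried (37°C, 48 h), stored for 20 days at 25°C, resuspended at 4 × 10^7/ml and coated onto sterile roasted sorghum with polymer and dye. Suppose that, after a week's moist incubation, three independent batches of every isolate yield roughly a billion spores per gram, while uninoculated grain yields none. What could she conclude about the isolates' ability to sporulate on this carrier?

The spores counted at the end could have come from the coating, from new growth of the isolate or from something already in the grain, so it helps to follow them through. At harvest some stay on the sorghum, and during filtration some lodge in the Tyvek or pass through. Those losses cost her material, but she resets the concentration afterwards. What that adjustment cannot correct is death during drying and storage, since dead conidia still count under a microscope.

Could the coating therefore be mostly dead? A. flavus conidia tolerate drying well, and 37°C followed by 20 days at 25°C is mild treatment. Survival may differ between isolates, but even a modest live fraction can colonize moist grain within a week. Severe losses would show up as poor or erratic yields, and she has neither.

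Next, some suspension stays on the coating vessel, and the rest lands on the grain, where spores could simply sit and be recovered later. At a rough coating rate of 10 to 50 ml per kilogram, she applies 0.4 to 2 million spores per gram, at most 0.2% of the final count. Even a full millilitre per gram would explain only 4%. The bare uninoculated grain also argues against organisms surviving in the carrier. Finally, spores left in crevices or lost to the air during recovery would make her count somewhat low, which cannot create a false impression of abundant growth.

She can conclude that all four isolates, after this drying, storage and coating process, sporulate abundantly and reproducibly on roasted sorghum, yielding roughly a billion spores per gram in a week under moist conditions. Essentially all of those spores are newly produced, and at the precision described no isolate stands out as better or worse.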